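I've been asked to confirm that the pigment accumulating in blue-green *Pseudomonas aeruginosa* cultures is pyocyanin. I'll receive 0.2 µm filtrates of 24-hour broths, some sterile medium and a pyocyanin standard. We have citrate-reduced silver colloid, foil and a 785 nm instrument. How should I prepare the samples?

Medium bands could confuse things, but I have the sterile medium for comparison.

Drying a drop is the obvious method, though drying can change what a biological sample exposes to the silver. With washed cells it apparently releases their contents, so pyocyanin can dominate at 6 hours and be insignificant at 24, regardless of broth colour. That requires cells holding a separate pool of metabolites. Filtration removes them, so my specimen is the coloured liquid itself.

I'll go ahead in the ordinary way, mixing filtrate with colloid, drying 10 µL drops and averaging several positions on each ring. I'll treat the medium and standard identically, then compare whole patterns, including the bands near 1350, 1560 and 1600 cm⁻¹.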